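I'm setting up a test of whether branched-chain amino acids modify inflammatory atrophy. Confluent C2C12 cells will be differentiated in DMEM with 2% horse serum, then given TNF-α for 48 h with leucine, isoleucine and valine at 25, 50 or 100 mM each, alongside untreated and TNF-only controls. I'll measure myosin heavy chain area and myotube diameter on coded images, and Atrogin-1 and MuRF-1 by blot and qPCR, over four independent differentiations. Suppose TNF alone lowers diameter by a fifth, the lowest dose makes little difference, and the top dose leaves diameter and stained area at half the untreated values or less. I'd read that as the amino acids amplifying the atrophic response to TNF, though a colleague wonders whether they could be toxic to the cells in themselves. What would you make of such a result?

DMEM contains about 0.8 mM of each of these amino acids, so 100 mM is over a hundred times that. Together they add roughly 300 mOsm/kg, about doubling the medium's osmolality. Over 48 h, that could readily shrink, kill and detach myotubes without any TNF, reducing both diameter and stained area. Even your lowest dose adds about 75 mOsm/kg. To separate the effects, you need amino-acid-only wells, osmotically matched mannitol with and without TNF, a viability measure, and doses nearer 1–10 mM. I think your colleague is right: the result would most likely reflect hyperosmotic injury, and it wouldn't show amplification of the TNF response.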